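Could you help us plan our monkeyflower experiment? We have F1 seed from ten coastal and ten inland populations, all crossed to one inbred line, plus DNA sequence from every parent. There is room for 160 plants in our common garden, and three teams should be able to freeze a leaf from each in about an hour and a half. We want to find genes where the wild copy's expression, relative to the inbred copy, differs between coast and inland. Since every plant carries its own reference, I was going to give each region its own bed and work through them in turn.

Please mix the regions, both in the ground and during harvest. Your internal reference removes only what affects both copies in equal proportion. One allele may react more to sunshine, warmth or time of day, and over a harvest as long as yours, more genes can change ratio with order than differ by origin. Taking the beds in turn could add hundreds of false differences, in either direction.

1. Set each coastal plant beside an inland one, within randomised blocks. Have every team finish a pair before moving on, and write down order, time, team and position. Working faster is no substitute.

2. Find SNPs in the parents and phase them against your inbred. Exclude mapping-biased reads by swapping alleles and remapping. For each sample, require both alleles, at least ten reads and an absolute log2 ratio below two per SNP, accepting that you will lose extreme true imbalance. Tally each assignable read only once per gene.

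3. Graph region against harvest order. If the regions ended up in separate stretches, call the result confounded and collect again in alternation. A model cannot reliably rescue it, even if neither group shows a trend.

4. If they overlap, use precision weights to fit log2(wild/inbred) = region + block + team + a cubic in order for each team. Add latitude of origin, and use a simpler curve where samples are scarce.

5. State how many genes track order as well as how many differ by region, and show the regional effects with and without correction. With straight-line drift, the uncorrected error equals the slope times the difference in mean harvest time.

6. Confirm that log ratios are roughly symmetric around zero per plant, that scatter exceeds counting noise, and that siblings match best at shared haplotypes. These checks vouch only for your counting.

You can then argue for cis-regulatory divergence in leaves in that garden, though coastal adaptation will need additional evidence.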